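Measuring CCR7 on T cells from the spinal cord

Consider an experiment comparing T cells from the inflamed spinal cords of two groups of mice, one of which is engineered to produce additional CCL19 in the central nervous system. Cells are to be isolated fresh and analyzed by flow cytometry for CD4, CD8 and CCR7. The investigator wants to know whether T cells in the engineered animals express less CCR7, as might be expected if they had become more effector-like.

An antibody detects only accessible receptor. In inflamed mouse lymph nodes that receive extra CCL19 from transferred cells, the chemokine occupies CCR7 and reduces staining with clone 4B12. A brief acid wash releases it and largely removes the difference from controls. In spinal cord T cells this masking is untested and should be regarded as possible, so dimness alone cannot establish lower expression or an effector shift. Results also differ between laboratories, and the experiment should carry its own check.

Begin by dividing every cell preparation into two aliquots. Suspend one in 0.2 M acetic acid containing NaCl. The salt concentration should be confirmed against an established stripping protocol, because the method gives 0.5 mM and convention is 0.5 M. The best exposure is unsettled, but 15–60 seconds on ice is a reasonable first attempt. Return the cells promptly to neutral buffer.

Take the second aliquot through the same times, temperatures and spins using neutral buffer throughout. The interpretation depends on this control. CCL19 internalizes CCR7 as well as covering it, and receptor returning to the surface during handling could brighten cells regardless of pH.

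Block Fc receptors in both aliquots for 10 minutes at room temperature, and stain for CD4, CD8 and CCR7 with isotype controls. Count viable cells as well, since spinal cord yields are small and losses from the wash are uncharacterized. An exposure that reduces CCR7 staining in the control animals should be shortened.

Finally, compare CCR7-positive percentages between the groups under each condition. Where ligand-deficient animals are available, removing the CCL19 source tests whether the ligand is responsible, although it does not separate masking from internalization.

If masking operates in the cord, acid will raise the engineered group toward the controls and the neutral wash will not. Report both comparisons, and attribute the portion recovered only by acid to masking.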